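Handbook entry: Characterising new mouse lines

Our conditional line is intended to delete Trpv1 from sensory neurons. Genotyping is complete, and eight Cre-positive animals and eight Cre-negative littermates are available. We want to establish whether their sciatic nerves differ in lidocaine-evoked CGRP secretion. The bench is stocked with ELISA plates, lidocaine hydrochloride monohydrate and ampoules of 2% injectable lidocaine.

1. Make 10 mM lidocaine by dissolving the monohydrate at 2.89 mg/mL in carbogen-gassed synthetic interstitial fluid (SIF) containing 1.5 mM calcium. Confirm pH 7.4. This concentration matters most, because here losing TRPV1 or TRPA1 eliminates over nine tenths of secretion.
2. Do not strengthen the solution. At 30 mM, controls secrete less and knockouts secrete more, through a separate route drawing partly on stored calcium. A successful deletion could appear to have failed. The ampoules are stronger still, at about 74 mM.
3. Wash nerves in SIF for 30 minutes at 32°C so that resting release settles.
4. Collect four five-minute fractions at 32°C, in SIF, SIF, lidocaine and SIF. Never restimulate, since responses can desensitise.
5. Assay CGRP and subtract fraction two from fraction three to remove resting release. Compare genotypes by Mann–Whitney test. Complete deletion should leave very little response, and partial deletion should leave more.
6. If tissue remains, try calcium-free SIF. Persistent release warns of a route other than calcium influx.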